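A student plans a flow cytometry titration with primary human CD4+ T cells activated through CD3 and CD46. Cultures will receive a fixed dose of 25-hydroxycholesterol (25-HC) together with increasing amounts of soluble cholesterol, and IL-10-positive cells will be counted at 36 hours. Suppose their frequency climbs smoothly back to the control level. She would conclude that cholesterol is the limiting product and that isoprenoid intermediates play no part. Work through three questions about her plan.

A quick reading of the curve would wrongly take for granted that the pathway stays repressed as cholesterol rises.

**1. Why does a dose-dependent rescue fail to support her conclusion?**

In human CD4+ T cells activated this way, soluble cholesterol supplied as SyntheChol with 25-HC restores SREBP-2 target transcripts along with IL-10, even though each sterol normally inhibits SREBP-2. An add-back shows bypass only while the block holds. Gradually lifting the block and gradually replacing a missing product could draw the same curve, and counting single cells does not separate them.

**2. What should she measure alongside the cytometry?**

She should measure SREBP-2 targets in the rescued cultures themselves. She coats plates with anti-CD3 at 2 µg/ml and anti-CD46 at 5 µg/ml, and uses RPMI with 10% FBS and 50 U/ml IL-2. Each donor supplies cells for vehicle, 2 µM 25-HC, and every cholesterol dose with and without 25-HC. At 36 hours she extracts RNA from unfixed sister wells, measures LDLR, HMGCS1, FDFT1 and DHCR7 by qPCR against 18S, and normalises to that donor's vehicle. Transcripts that stay low while IL-10 returns would make bypass likely. Transcripts that rise show lost repression, although they neither measure flux nor identify what restored IL-10.

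**3. What should she expect, and what comes next?**

With SyntheChol, she should expect transcript recovery to accompany the rescue. She then tests 25-HC with cholesterol-free carrier, to see whether the carrier accounts for the effect. She also blocks the pathway independently with 5 µM atorvastatin, given alone, with 250 µM mevalonate, or with cholesterol. Atorvastatin lowers IL-10 in these cells and mevalonate prevents the fall, while the cholesterol arm asks whether the end product is enough. She should describe her curve as reversal of 25-HC's effect, and address isoprenoids directly with prenyltransferase inhibitors and farnesyl or geranylgeranyl pyrophosphate add-backs.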